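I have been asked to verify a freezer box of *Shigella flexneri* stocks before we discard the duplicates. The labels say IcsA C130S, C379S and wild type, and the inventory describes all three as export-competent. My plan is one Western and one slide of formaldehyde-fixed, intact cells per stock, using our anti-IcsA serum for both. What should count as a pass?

My first thought is to require a band and a bright pole, but that could make me throw away a good C379S stock. That substitution leaves IcsA exported and normal on blots while wiping out fixed-cell staining by at least one polyclonal. I don't know whether ours behaves that way. C130S keeps its staining, so it cannot tell me.

I need a second route to a pass. For anything dark, I'll suspend intact cells and matched wild type in PBS at 10^9 cells/mL and incubate at 37°C with and without 20 µg/mL proteinase K. Then I'll add an equal volume of SDS sample buffer and go straight to 100°C for 15 minutes. I must borrow an antibody against a protease-sensitive periplasmic protein, because the digest only counts if that protein survives in both strains while wild-type passenger goes.

I'll also filter, precipitate and blot the spent medium, which spares me any cloning. If C379S is digested like wild type and sheds its passenger, I'll pass it for export and keep the stock.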